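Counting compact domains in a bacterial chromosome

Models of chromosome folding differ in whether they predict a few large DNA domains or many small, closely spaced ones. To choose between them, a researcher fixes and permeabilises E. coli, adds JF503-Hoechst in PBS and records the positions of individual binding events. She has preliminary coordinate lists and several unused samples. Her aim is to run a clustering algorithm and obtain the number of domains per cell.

Improve the photon yield before clustering, because localisation blur can fuse neighbouring domains and lower the count. Although the probe blinks adequately in PBS, it is brighter in fresh 100 mM Tris, 100 mM cysteamine and 10 mM NaCl, adjusted last to pH 8.0. Expect position errors about a third smaller. Binding times remain similar, so thiol-induced blinking is no reason to avoid this mixture. Verify photons, unmerged nearest-neighbour precision and event durations on the same cells in both buffers. Then image the remaining samples in the mixture, merge consecutive localisations and count domains.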